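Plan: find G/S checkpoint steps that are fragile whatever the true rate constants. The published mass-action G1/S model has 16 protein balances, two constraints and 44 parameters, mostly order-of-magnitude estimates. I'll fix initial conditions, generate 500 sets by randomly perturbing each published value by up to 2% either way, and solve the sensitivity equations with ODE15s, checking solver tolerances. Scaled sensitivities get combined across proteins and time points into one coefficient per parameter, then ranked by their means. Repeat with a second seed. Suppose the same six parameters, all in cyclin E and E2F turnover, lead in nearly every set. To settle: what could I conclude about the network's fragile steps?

The obvious reading is that cyclin E and E2F turnover are fragile because of how the network is wired, since the same six parameters lead across 500 sets and two seeds.

But how different are those sets? A constant published as 1 is sampled between 0.98 and 1.02, while an order-of-magnitude estimate could lie between roughly 0.1 and 10. On a log scale, I would cover under 1% of that range for each parameter. All 500 sets are near copies of the published model. Unless it sits very close to a bifurcation, trajectories and sensitivities will barely move, and only nearly tied parameters will swap ranks. I should therefore expect a stable ranking whether or not the fragility is structural.

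Could realistic variation change the leaders? Easily. Tenfold changes can alter which binding partner is in excess, which degradation route dominates, and whether the E2F feedback switch fires at all. Control could then pass to Rb phosphorylation or CDK inhibitor binding. A second seed samples the same tiny neighbourhood, and tolerance checks only establish numerical accuracy, so neither addresses this.

I should instead sample log-uniformly over at least tenfold either way for the poorly known constants, using a Latin hypercube and narrower ranges where measurements justify them. Uncertain initial amounts that set conserved totals should vary too. I'll record which sets still give a plausible G1/S transition, rank parameters within each, and report how often each reaches the top six, since a few extreme sets could dominate a mean. I'll add samples until those frequencies settle.

As planned, the result supports only that cyclin E and E2F turnover are the most sensitive steps near the published values, with these initial conditions. Whether they are fragile whatever the true rate constants remains untested until the wider run.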